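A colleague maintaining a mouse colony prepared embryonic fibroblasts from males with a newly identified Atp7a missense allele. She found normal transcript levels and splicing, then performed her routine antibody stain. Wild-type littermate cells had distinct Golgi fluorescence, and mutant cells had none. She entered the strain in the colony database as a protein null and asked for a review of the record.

Images like these arise either when ATP7A is lost or when it spreads out of the Golgi and becomes too dilute to see. At endogenous levels, routine staining cannot reliably separate the two, so the entry is premature. Normal RNA makes dispersal the first suspicion, though this is extrapolated from a few human lines. She should immunoblot mutant and littermate lysates, including an Atp7a-deleted sample to verify the band. Comparable mutant and wild-type bands would change the record to defective Golgi localisation. A depleted band would support protein loss.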